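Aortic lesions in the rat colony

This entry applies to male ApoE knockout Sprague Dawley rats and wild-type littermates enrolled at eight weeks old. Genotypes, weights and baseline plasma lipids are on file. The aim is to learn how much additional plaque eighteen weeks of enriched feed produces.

1. Exclude Paigen feed with 21% fat, 1.25% cholesterol and 0.5% cholic acid. Littermates can eat it for months, yet all the knockouts may die suddenly within two weeks, apparently of lung edema.
2. Try a milder feed, such as a cholate-free Western diet, in a few knockouts for at least four weeks. Findings differ among labs, so our line needs its own check.
3. Observe breathing and activity twice daily from day one, because weight gives unreliable warning. Euthanize for labored breathing.
4. Measure lipids at baseline, around day five and weekly. Withdraw the feed if they keep rising steeply, which suggests overload.
5. Necropsy casualties promptly, using frozen sections because paraffin processing removes fat. Edema or emboli rule the feed out.
6. Retain chow groups of both genotypes, since knockouts develop mild lesions anyway. Continue monitoring, as later deaths remain possible.
7. Score the aortic root, where early lesions show. For each rat, average 100 × Oil Red O-stained plaque area / root area over ten sections about 180 µm apart.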